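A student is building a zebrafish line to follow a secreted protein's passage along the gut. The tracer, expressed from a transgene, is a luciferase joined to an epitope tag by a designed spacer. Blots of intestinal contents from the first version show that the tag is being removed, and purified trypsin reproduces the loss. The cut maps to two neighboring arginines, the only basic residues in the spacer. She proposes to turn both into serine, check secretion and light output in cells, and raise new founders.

The arginines belong to an invented spacer in a tracer that the fish does not need.

Question 1. When would changing both residues be a poor first choice?

It would be unwise in a knock-in meant to test what cleavage of a native protein does. The extra change may barely improve resistance, yet cause a loss of function that cell assays miss. There, one substitutes glutamine for just the arginine preceding the cut, and compares the animals with those lacking the substrate and those lacking the protease.

Question 2. Does that concern apply to these fish?

It does not. Her substitutions alter none of the fish's own proteins, so they cannot imitate a knockout or block a necessary processing step. Knockout comparisons would tell her nothing about the spacer.

Question 3. What should she do next?

She should make both substitutions, because trypsin is plentiful in the gut and could use whichever arginine remained. Once the tracer proves to be secreted, luminous and still tagged after trypsin exposure, she can raise her founders.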